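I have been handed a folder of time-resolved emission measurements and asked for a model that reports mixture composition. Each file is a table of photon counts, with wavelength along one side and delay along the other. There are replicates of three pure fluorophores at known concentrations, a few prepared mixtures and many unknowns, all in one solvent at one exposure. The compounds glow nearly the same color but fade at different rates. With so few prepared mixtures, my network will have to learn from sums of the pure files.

Above all, I need to divide each wavelength's decay by its own peak height, keeping only the bright channels. My habit would be one scale factor per table, but that preserves spectral shape. Slight spectral differences lift or lower entire decays, which makes them easier to learn than lifetimes. If real mixtures depart a little from my sums, the model will credit whichever compound the departure resembles. Held-out sums contain no such departure, so they cannot warn me.

The order matters. I will subtract background, start each decay at its peak and divide the references by concentration to get P_k. Then I will build M = Σ f_k P_k over all compositions from assorted replicates, with relative brightness intact. One mask will exclude channels whose replicate lifetimes are erratic, as division would only amplify their noise. Last comes X = M/A(λ), where A is a smooth polynomial through that table's channel maxima. Measured mixtures get the same mask and division before flattening.

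This default rests on little evidence, so I will score both scalings on the prepared mixtures and watch for a component wrongly reported near zero.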